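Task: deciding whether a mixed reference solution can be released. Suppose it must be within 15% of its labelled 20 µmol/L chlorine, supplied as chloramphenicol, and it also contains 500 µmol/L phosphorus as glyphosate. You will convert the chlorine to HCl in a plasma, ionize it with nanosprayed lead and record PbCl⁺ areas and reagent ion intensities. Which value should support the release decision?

In this matrix, lead reagent ions dip further at the apex than the PbCl⁺ area falls, for reasons still unsettled. Scaling by that dip can add roughly 30% and fail a good batch.

Inject the solution and clean solvent, each with and without 20 µmol/L added chlorine. Subtract each unspiked area from its spiked partner, then divide the matrix difference by the solvent difference. This measures suppression directly, though better accuracy is unproven. If the ratio strays from one beyond tolerance, use standard addition. Subtract the reagent blank, including glyphosate's contribution, and judge release on that value.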